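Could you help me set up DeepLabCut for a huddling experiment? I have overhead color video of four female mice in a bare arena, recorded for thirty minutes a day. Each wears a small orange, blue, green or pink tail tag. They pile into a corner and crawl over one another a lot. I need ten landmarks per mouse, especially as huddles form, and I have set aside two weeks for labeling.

Use a single-animal project, even though you have four mice. Multi-animal mode has to group points into bodies and link them over time. In huddles it loses points and exchanges identities, and two weeks of labeling is unlikely to fix that. Single-animal mode predicts every named point, and your tags let it learn whose is whose.

1. Set `multianimal=False` and define 40 body parts, such as `orange_nose` and `pink_nose`. Keep skeleton links within each mouse.
2. Label all four mice by tag, choosing plenty of huddles.
3. Add about 200 frames per round until held-out accuracy levels off.
4. On separate hand-labeled scenes, both crowded and uncrowded, divide correct points by all ground-truth points. A correct point has the right mouse and landmark and falls within your distance tolerance. Dividing only by predicted points would hide omissions.

Expect the benefit mainly during contact. The evidence is limited, and forced predictions can land in the wrong place, so flag sudden jumps and implausible body lengths. Delete any interval when a mouse is out of the arena.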